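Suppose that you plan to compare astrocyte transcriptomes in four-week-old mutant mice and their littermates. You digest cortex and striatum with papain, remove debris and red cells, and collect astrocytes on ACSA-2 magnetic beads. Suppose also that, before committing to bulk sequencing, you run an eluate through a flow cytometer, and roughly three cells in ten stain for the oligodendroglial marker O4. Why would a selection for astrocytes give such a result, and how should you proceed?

In young forebrain that is actively making myelin, ACSA-2 selection can leave about a third of the recovered cells O4-positive, even after debris removal. Nobody knows why. Some oligodendroglia may bear the ACSA-2 antigen, or cells and myelin fragments may be caught nonspecifically. The consequence is that a difference in contamination between genotypes can look like a difference in astrocyte gene expression.

First establish what carries the signal. Stain an eluate from each genotype with ACSA-2 and O4 antibodies, a viability dye and a cell-permeant nuclear dye, and count O4-positive events among live, nucleated single cells.

Removing these cells by their own marker should help under either explanation. Block Fc receptors, label with anti-O4 beads, pass the suspension through a magnetic column, and select astrocytes from the flow-through. Most of the O4 signal disappears, although myelin transcripts can persist. The sizes of both effects rest on thin data, so measure your own purity.

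If the signal is mainly debris or doublets, improve the cleanup first. If intact O4-positive cells are common or unequal between genotypes, deplete them from every sample.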